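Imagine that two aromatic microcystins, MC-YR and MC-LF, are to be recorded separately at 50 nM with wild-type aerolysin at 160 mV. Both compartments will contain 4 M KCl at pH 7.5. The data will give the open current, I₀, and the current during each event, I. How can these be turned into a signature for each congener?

A captured molecule lowers the current from I₀ to I, so its fractional depth is (I₀ − I)/I₀. One level per event gives one depth, and repeated events build a characteristic peak.

That reasoning fails when excess analyte creates two levels, as 50 nM MC-LY or MC-LW does. Here, however, the congeners are MC-YR and MC-LF. Although aromatic, both give usable events at 50 nM, and their depths are distinguishable at 160 mV. Keep the planned loading, calculate each event's depth, and use the histogram peaks as the signatures.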